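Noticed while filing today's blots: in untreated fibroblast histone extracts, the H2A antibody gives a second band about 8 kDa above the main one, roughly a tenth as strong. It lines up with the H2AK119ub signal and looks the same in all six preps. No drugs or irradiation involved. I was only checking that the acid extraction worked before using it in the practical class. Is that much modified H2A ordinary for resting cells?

Yes, that is entirely ordinary. Roughly 5 to 15% of H2A in mammalian cells carries a single ubiquitin, mostly placed on K119 by Polycomb repressive complex 1, with no damage required. Ubiquitin adds about 8.5 kDa, so the shift, the proportion and the match with your H2AK119ub signal all fit.

Six matching preps suggest that your extraction is reproducible and preserves the modification, so go ahead and use it for the class. Keep one of today's blots as a reference, since students may mistake the upper band for contamination, and it makes a nice example of a modification visible by size alone.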